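A baseline that has an effect of its own, in the direction being measured, makes the real effect look too small. Geochemists estimate weathering products by extracting weathered rock and subtracting the yield from freshly crushed rock. Crushing probably creates easily dissolved surfaces, however, so the fresh material can yield more, and the estimate can turn negative. Preparing the reference has contributed to the measurement.

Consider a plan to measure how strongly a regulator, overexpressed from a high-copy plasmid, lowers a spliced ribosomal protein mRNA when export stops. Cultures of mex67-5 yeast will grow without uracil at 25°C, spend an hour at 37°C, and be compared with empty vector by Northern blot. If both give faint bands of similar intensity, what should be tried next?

Export arrest corresponds to crushing: it prepares the reference and also alters it. Retained transcripts can be degraded by the nuclear exosome, so the control loses mature mRNA without any added regulator, and repression is underestimated. Unlike the rock's background, this loss can leave almost no signal, which no choice of subtraction would repair. The RNA must be protected.

Repeat in mex67-5 rrp6Δ, which lacks an exosome nuclease, including both single mutants and wild type. Pilot empty vector at 15, 30, 60 and 120 minutes. With a cytoplasmic half-life of 15 minutes, an hour would leave about 6% of the old message. Harvest as soon as that pool has largely cleared, provided the spliced band is strong enough to reveal a severalfold fall. Because laboratories report mixed outcomes, confirm that deleting RRP6 restores the blocked control. Then calculate 1 − construct/empty vector, using SCR1-normalised values from the same strain and time.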